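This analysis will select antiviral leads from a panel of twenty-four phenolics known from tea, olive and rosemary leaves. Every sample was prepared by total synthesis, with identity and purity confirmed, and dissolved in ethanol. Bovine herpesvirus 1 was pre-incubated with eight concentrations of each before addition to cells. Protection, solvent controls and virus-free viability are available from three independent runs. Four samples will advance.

Samples will be ranked directly by potency. In green-tissue extracts, traces of pheophorbide A can explain all protection against enveloped viruses, even after dark incubation, so one quantifies it and favors activity exceeding its same-assay prediction. Reports on that effect are mixed, and anyone adding extracts should check it with pure pigment. These synthetic samples have no chlorophyll source and need no correction.

We will normalize to controls, exclude toxic concentrations and fit dose-response curves. Among compounds reproducibly exceeding 80% protection, the four with the lowest EC50 values will advance.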